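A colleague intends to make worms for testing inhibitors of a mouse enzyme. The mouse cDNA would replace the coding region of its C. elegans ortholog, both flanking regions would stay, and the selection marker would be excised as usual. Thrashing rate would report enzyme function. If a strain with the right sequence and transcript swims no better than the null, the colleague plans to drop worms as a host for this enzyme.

That rule could discard a usable enzyme. Human PTEN at daf-18 can pass both checks and still fail in such a design, yet it works at least partly, at single copy, with the native promoter, GFP::T2A, cDNA, unc-54 3′ UTR and selection cassette kept together. The essential feature is unidentified, so borrow the full set. Because this comes from one gene, confirm that the mouse enzyme rescues, against wild type and a matched null, before adding inhibitors. Do not abandon the project without trying overexpression from an array in the relevant tissue of that null.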